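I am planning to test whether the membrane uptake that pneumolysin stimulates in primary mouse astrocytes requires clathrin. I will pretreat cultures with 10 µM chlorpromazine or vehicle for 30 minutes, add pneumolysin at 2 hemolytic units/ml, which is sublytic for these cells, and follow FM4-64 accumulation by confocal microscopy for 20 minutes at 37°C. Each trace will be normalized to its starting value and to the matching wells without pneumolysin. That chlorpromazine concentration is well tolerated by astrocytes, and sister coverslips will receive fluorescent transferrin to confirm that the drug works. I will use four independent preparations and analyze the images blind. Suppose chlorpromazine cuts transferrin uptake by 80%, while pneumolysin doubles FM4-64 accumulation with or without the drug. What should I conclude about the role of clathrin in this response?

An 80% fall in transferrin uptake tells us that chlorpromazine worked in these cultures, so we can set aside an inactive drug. For the unchanged doubling to count against clathrin, though, FM4-64 must report the same process with and without the drug. It measures endocytosis only while the plasma membrane keeps it out, and injury can itself provoke uptake as cells repair.

Could the drug change how much injury the toxin causes? Chlorpromazine is an amphiphile that enters the very bilayer pneumolysin perforates. You know that each is tolerated separately, but your conclusion rests on the wells containing both. If those cells are more damaged, leakage or repair could supply enough fluorescence to conceal a real inhibition. Four preparations analyzed blind would simply reproduce that error.

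This is only a risk, but it is enough that I would not call the response independent of clathrin. Count cells that take up propidium iodide over the 20 minutes under the combination, alongside vehicle and each agent alone. Then retest chlorpromazine at lower toxin doses that still stimulate uptake, and judge its effect where the combination leaves cells as intact as toxin alone does.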